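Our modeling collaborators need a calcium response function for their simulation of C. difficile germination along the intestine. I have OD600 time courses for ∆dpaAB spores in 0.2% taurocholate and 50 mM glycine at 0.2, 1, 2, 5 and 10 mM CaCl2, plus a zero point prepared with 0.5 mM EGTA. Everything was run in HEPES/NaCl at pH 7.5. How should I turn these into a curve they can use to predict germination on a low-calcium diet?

Replace the zero point before fitting anything. Germination appears to depend on low-micromolar calcium, probably as a cofactor, in addition to responding to much higher levels as a co-germinant. Your EGTA wells lack both. Anchoring the curve there would exaggerate the signal's contribution and could make the model predict protection from a diet that leaves ample trace calcium.

1. Repeat the series with the same ∆dpaAB spores and germinants, using untreated buffer with no added calcium as the baseline. Avoid Chelex too, since it might remove the necessary trace, although this is untested.

2. Include ∆cspC spores to measure settling, and a stronger stimulus, such as 1% taurocholate with 10 mM glycine, to show that the preparation responds.

3. Calculate percent OD loss and subtract settling. Expect roughly 10–15% in an hour at baseline, against about 35% for complete germination of these spores. Verify marginal responses by pro-SleC cleavage.

4. Fit R = R0 + (Rmax − R0) × C^n/(K^n + C^n). Here R is corrected OD loss at a fixed time, C is added calcium, K is the half-maximal concentration and n is the steepness. Estimate the baseline R0 and plateau Rmax from the data, excluding every EGTA well.

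5. In separate wells, titrate EGTA from 0 to 50 µM, with several points between 2 and 10 µM. Choose the lowest dose that largely blocks germination, often around 5 µM.

6. At that dose, compare no addition, EGTA alone, equimolar CaCl2 alone, and both. Inhibition and at least partial recovery support a distinct trace requirement, unless calcium alone stimulates, in which case that dose cannot resolve the roles.

Give your collaborators the fitted curve and describe the trace requirement separately. A positive R0 means the calcium signal is dispensable, but it does not establish calcium independence. Tell them that no cofactor target has been identified, that EGTA binds other metals, and that values from one strain in buffer need rechecking under intestinal conditions.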